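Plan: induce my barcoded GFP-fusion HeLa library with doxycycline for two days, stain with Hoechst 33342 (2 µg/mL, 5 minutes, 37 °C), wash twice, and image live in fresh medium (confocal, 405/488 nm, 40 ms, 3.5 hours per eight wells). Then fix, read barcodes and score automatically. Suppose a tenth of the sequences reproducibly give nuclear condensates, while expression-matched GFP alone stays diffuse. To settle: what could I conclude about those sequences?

The fusion protein accumulates for two days, during which it can stay soluble, assemble with itself or join an existing nuclear structure. Only then does it encounter Hoechst, at roughly 3.5 µM for five minutes. Washing removes free dye, but DNA-bound dye remains throughout imaging and could affect chromatin, topoisomerases or transcription. Diffuse GFP alone does not exclude an effect confined to certain inserts. To explain the hits, however, this brief, ordinary stain would have to reorganize many different proteins within minutes to hours. Substantial disturbance generally needs heavier loading or repeated illumination, and 40 ms exposures deliver little light. A few chromatin-binding sequences might respond, but a tenth of the library is implausible. Comparing early and late fields would reveal any progressive effect without extra experiments.

The live image must next be linked to a barcode. Fixation can create or dissolve puncta, but the phenotype has already been recorded by then. Some cells will move, divide or detach during the delay of up to 3.5 hours. HeLa cells move slowly, however, and failed or mistaken matches would mostly lose or dilute hits. They would not repeatedly assign condensates to the same sequences.

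Finally, the software converts concentrated GFP into a score. Liquid droplets, aggregates and enrichment in nucleoli or speckles can all count, which limits claims about mechanism while leaving the sequence dependence intact.

The reasonable conclusion is that these sequences drive their GFP fusions to form or enter nuclear condensates in living HeLa cells, at expression levels where GFP alone stays diffuse. The staining and imaging plan can stand. Further claims that a particular hit is liquid or forms a new compartment would need photobleaching recovery and colocalization with nuclear body markers.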